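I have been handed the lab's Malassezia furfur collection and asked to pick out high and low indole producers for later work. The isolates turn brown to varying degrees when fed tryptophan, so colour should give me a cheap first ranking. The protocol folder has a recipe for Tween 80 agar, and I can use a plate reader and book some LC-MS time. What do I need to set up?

Browning reflects the medium as much as the strain. It is strongest with tryptophan as the nitrogen source, a separate carbon source, and sulfate or sulfide. Cysteine and methionine won't substitute. At up to 0.5 mg/ml tryptophan, Tween 80 agar can make a capable isolate look weak, possibly because it has no added sulfur. My choice of base therefore matters most.

First, I'll make peptone-free mDixon, using 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol per litre. My second base will contain 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20 and 4 g ox bile per litre. Plates need 20 g agar per litre, and neither base gets peptone or ammonium. Uninoculated plates will show the background colour.

Second, I'll screen on the mDixon at 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan and 30 °C, taking photographs on days 4 and 8. Pigment is both retained and secreted, so I'll score colonies and surrounding agar against each isolate's zero plate, and rank before colour saturates.

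Third, everything pale goes onto the glucose base for about ten days. Browning there means the phenotype depends on the medium.

Fourth, I'll follow my shortlist in broth for a week, dividing the blank-corrected OD400 of cell-free supernatant by the culture's OD600 to allow for growth.

Finally, I'll run LC-MS on cultures with and without tryptophan, since pale cells can still make indoles. A low producer must grow comparably, stay pale on both bases and be low in the compounds we care about.

The evidence for these media is thin, and neither is proven better. Running Tween 80 plates alongside would show how often they mislead for our isolates. None of this predicts production on skin.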